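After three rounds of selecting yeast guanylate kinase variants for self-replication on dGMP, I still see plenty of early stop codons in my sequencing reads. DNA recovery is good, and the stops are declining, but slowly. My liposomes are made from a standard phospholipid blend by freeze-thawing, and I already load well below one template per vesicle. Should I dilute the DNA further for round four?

Further dilution will not help if working variants are supplying guanine nucleotides to their neighbors, which can happen despite the charge. Rebuild the membrane with about 30 mol% cholesterol to slow that escape.

Before round four, make wild-type vesicles and stop-mutant vesicles independently, and pool equal portions after thawing is complete, keeping DNase outside. If mutant-specific qPCR shows more copying in the pool than in mutant vesicles alone, product is being shared. Compare enrichment and recovery for both membranes, because cholesterol only reduces sharing and its best level remains unknown.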